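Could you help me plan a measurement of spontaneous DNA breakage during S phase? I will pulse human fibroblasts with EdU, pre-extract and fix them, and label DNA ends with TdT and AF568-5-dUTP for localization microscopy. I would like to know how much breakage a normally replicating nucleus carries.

A TUNEL cluster is not necessarily a break. Longer reactions with fewer natural dNTPs reportedly yield more signals in fixed human cells, but the extras might be off-target labelling, so maximizing counts cannot establish spontaneous breakage.

Add deliberately damaged fibroblasts. Start with 50 µM dye-dUTP and 10 µM total dNTPs for 12 hours at 37 °C, and separately try one hour or 100 µM dNTPs. Using identical thresholds, choose the largest damaged-minus-untreated difference with low no-TdT counts. Report your S-phase signal as a baseline for comparisons, and drop the absolute breaks-per-nucleus figure.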